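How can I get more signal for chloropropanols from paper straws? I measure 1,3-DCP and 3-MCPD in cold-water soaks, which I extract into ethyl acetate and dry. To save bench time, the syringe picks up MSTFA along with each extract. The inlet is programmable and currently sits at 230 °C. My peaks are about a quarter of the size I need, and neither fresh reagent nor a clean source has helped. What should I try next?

Turn the inlet down to about 100 °C. Your liner is the reaction vessel, and MSTFA boils near 130 °C, so at 230 °C the reagent is probably swept away before it finishes working. Fresh reagent would leave just as quickly.

1. Begin with 60 seconds splitless, helium at 1.5 mL/min and the oven at 60 °C. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of dry extract. Use a deactivated retention gap and a keeper such as propylene carbonate.

2. Make a fully derivatized reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes. Leave the septum unpierced so that the derivatives cannot escape.

3. Calculate apparent yield as (co-injection area ÷ amount injected) ÷ (reference area ÷ amount injected). Use raw areas, since ratios to labeled analogues cancel the effect.

4. Try, for example, 60, 80, 100, 130, 170 and 230 °C, about four times each. Choose by the limiting analyte's yield and precision. Too cold an inlet reacts and transfers poorly, and even the best setting will probably yield only a third to a half.

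5. Next, program the inlet from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. Expect roughly half for 3-MCPD and four-fifths or so for 1,3-DCP.

6. Add a labeled analogue of each analyte before extraction, and inject calibrants the same way. Partial conversion can then give accurate concentrations.

7. Check spiked straw soaks at your reporting limit. Run blanks after high standards, because a constantly cool inlet can collect keeper and residues.

If you need complete conversion, derivatize in vials at about 70 °C for at least 45 minutes, after which a hot inlet is fine. The explanation above is inferred and results vary between labs, so let your own scan decide.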